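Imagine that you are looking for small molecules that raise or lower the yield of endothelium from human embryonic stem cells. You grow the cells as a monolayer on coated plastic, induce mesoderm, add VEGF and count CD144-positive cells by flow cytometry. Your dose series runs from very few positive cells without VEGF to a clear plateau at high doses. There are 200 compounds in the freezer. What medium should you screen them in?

Choose the VEGF dose that gives about half the maximal yield, and use it throughout. That leaves room for the count to move in either direction.

When would I advise otherwise? Think of stem cell spheroids in a gel, with endothelial and mural cells developing side by side. They make about as much network without VEGF and FGF2 as with them, but by a different route, and with different drug sensitivities. For those, you screen in both media.

Now look at what we have. Our cells grow flat, and they produce hardly any endothelium until we supply VEGF. The dose really does control the amount, so the midpoint is meaningful.

Fit your curve, then, and take that midpoint. On each plate, run vehicle at that dose, with zero and saturating VEGF as checks on the assay window. Divide each compound's endothelial count by the vehicle count, and flag changes beyond normal control variation. Count total live cells too, so that you recognise general toxicity. Finally, repeat your hits in fresh differentiations.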